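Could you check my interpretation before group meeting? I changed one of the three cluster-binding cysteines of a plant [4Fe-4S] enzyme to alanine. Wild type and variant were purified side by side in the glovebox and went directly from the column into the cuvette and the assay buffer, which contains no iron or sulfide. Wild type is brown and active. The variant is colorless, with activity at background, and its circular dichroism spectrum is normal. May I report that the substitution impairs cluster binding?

Your proteins were measured exactly as isolated, so the straightforward reading holds. Single variants can mislead after reconstitution with excess iron and sulfide, which may refill a weakened site and restore much of the activity. Your samples had no such treatment, and the defect is plain to see. Go ahead and report A410/A280 and specific activity relative to wild type, using independent preparations, with the circular dichroism as evidence against gross misfolding. Say that the substitution impairs cluster binding and leaves the isolated enzyme without detectable activity.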